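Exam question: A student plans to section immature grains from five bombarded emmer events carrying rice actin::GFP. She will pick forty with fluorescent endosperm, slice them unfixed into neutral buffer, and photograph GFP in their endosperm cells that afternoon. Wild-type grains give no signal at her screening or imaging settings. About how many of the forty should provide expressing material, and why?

Model answer: Background fluorescence is not a concern, because wild-type grains are blank at these settings.

The plan resembles those in which a convenient tissue is used to predict expression elsewhere. Such predictions can fail because tissues with the same inserts need not both express them. In bombarded wheat, endosperm overpredicts fluorescent seedlings by roughly a tenth, and sometimes entirely, so seedling work requires checking each event, even those segregating 3:1.

That error needs a second tissue, however, and this experiment has only one. She selects endosperm and photographs that same endosperm on the same day. Whether the embryo glows has no bearing on her pictures. She should expect essentially all forty to provide expressing material, and can section them as planned.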